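When is a gene really off? Yeast researchers use glucose to shut down a sugar-controlled promoter. Yet put a potent, growth-inhibiting enzyme behind that promoter and the cells can struggle even on glucose. The switch probably leaks, and a few enzyme molecules modify many targets.

Cell biologists meet something similar with CK-666, a drug that inhibits actin branching. In ordinary medium, treated cells retain plenty of branches, possibly because serum inactivates the drug or stimulates its target. In both fields, a treatment that only turns something down gets recorded as zero.

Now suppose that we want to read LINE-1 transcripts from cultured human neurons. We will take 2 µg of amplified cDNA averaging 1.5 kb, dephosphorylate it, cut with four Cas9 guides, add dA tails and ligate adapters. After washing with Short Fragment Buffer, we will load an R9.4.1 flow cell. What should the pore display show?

We too are relying on an off switch, and whatever escapes a switch is multiplied by the amount of material behind it. Phosphatase is our glucose or our drug. The surviving activity probably lies in the 3′ hydroxyls, which can join one adapter strand while leaving the motor-bearing strand unattached. And we have twenty times as many ends as the same mass of 30 kb DNA would carry.

No analogy gives you the size of the effect, so I'll tell you. Expect over half the available pores to show adapter and under a tenth to read strands, despite that wash.

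Dephosphorylation alone leaves this cDNA active, and since phosphatase doesn't remove hydroxyls, pushing the switch harder won't help. Cap them first with 20 U terminal transferase and 0.1 mM ddGTP, in cobalt-containing buffer, for two hours at 37 °C. The adapter signal then nearly vanishes. Separately, Cas9 clings to one side of each cut, so digest it with thermolabile protease, and inactivate that before tailing. This step alone gives about four times the data.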